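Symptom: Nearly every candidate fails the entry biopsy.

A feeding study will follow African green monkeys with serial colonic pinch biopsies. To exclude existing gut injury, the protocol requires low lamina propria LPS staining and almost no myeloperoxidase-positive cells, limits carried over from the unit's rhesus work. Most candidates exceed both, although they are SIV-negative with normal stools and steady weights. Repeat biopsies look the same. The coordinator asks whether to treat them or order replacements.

Do neither on this evidence. Rhesus limits can reject healthy green monkeys, whose colons normally show more of both markers, overlapping some rhesus with chronic SIV. Their lining is nevertheless continuous, and hardly any LPS appears in peripheral nodes. A biopsy registers what the tissue holds and which cells live there, along with any leak.

Above all, replace the borrowed limits. Calculate 100 × stained area / tissue area across about 9–12 fields at 200× per animal, and derive a range from clinically healthy green monkeys. Existing evidence is sparse and diet may matter, so use your own colony. Keep each entry value for judging later change.

Confirm that the reference animals are sound by tracing claudin-3 in well-oriented, uncrushed epithelium and calculating the percentage of length damaged. Add an E. coli stain, which should be sparse, and check plasma LPS, soluble CD14 and intestinal fatty acid-binding protein. Where axillary node biopsies are available, stain them for both microbial markers. Exclude animals for barrier failure when unusually high staining comes with breaks and evidence of spread.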